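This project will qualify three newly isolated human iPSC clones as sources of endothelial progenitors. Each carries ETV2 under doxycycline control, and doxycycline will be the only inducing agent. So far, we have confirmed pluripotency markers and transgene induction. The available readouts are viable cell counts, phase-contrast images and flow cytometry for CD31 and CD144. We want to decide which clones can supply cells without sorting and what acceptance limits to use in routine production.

**Fixed conditions.** All clones will be judged in plain DMEM/F12. Advanced DMEM/F12 is not interchangeable with it and could make a good clone appear to convert only a minority of its cells. Induction in mTeSR would probably understate performance too, though less severely. Because insulin reduces purity, ITS and standard B-27 are excluded. We will record the catalog number of every medium bottle.

**Design.** Each clone will be seeded at 1, 2 and 3 million cells per well of a six-well plate in three independent runs. These densities allow for the expected decline in cell number. Single cells will attach to Matrigel for 24 hours in mTeSR with 10 µM Y-27632. We will photograph the wells to document near confluence, rinse, and start plain DMEM/F12 with 1 µg/mL doxycycline, without serum or growth factors. Medium will be replaced at 24 and 48 hours, and Accutase harvest will follow at 72 hours.

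**Outcomes.** Purity is the CD31+CD144+ fraction of live single cells, gated against uninduced cells. Yield is viable cells harvested × purity ÷ cells seeded. A yield below one is anticipated and will not count as failure. We will also note whether cobblestone morphology is uniform or interrupted by colony-like aggregates.

**Analysis.** The independent run is the unit of replication. For each clone and density, we will report individual values, the mean and the range. Our provisional target is purity above 95% in every run. Among conditions meeting it, we will prefer the highest yield. Low purity will prompt a review of formulation and starting confluence before any clone is rejected.

**Limits.** The target rests on experience with very few lines, so final limits will come from our own runs. Any expanded cultures will be reported separately. Our conclusions will not cover maturity, function, mRNA delivery, added growth factors or protocols that induce mesoderm first.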